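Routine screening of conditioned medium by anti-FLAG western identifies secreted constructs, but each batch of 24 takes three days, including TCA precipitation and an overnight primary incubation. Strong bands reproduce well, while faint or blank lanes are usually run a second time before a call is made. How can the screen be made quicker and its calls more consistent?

I would replace the western with a plate assay. If you can reclone, add the 11-residue HiBiT tag beside FLAG. Mix 20 to 50 µl of cleared medium with an equal volume of extracellular detection reagent in a white plate and read luminescence after ten minutes. A batch takes about an hour, and you avoid variable TCA recovery and judging bands near the detection limit.

Run triplicate transfections and measure the cells with lytic reagent too. The fraction secreted separates poor expression from retention. Include mock, known secreted and cytosolic controls, and fix the rule beforehand: for example, signal three standard deviations above mock and a secreted fraction three times the cytosolic control's. Calibrate this on a previously scored batch.

If the constructs must stay as they are, vacuum dot blot 50 to 200 µl of serum-free medium onto nitrocellulose alongside a FLAG protein dilution series. One hour with HRP-conjugated anti-FLAG gives you a same-day result. If the cells need serum, a competitive FLAG ELISA or capture on anti-FLAG beads is better.

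Keep westerns for hits whose size or processing matters, and check tag placement in persistent blanks, since a tag ahead of the signal peptide is lost.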